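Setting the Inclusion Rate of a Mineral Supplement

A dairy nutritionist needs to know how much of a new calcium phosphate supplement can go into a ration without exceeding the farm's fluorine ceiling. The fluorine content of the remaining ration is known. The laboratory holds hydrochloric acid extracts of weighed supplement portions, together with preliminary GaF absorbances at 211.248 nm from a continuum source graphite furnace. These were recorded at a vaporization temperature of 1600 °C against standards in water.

The inclusion rate inherits any error in the fluorine result, so first remeasure the extracts with only enough heat to form GaF efficiently. Calcium that has little effect at 1300 °C can lower recovery by roughly 20% at 1600 °C, probably because calcium atoms capture fluorine as CaF. That error would permit too much supplement. Phosphate adds overlapping absorption that strengthens with heat and would permit too little. The two cannot be trusted to cancel, and standards in water correct neither.

1. On a zirconium-coated platform, pretreat palladium–zirconium modifier (5 µg palladium) and 30 µg gallium at 1100 °C. Cool, then inject 6 µL of sample, another 30 µg gallium and 20 µg sodium acetate.

2. Pyrolyze near 500 °C, since fluorine is lost above 700 °C.

3. Scan vaporization from 1000 to 1600 °C with standards and extracts. Work just above the maximum, usually at 1300 °C. The interference sizes are only approximately known, so test recovery with and without the supplement's calcium and phosphate loads.

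4. Dilute toward 0.1 mg/L fluoride, which also eases acid suppression. Repeat blanks to reveal reagent fluorine and carryover.

5. Confirm excess gallium from its line near 211.20 nm. If dense phosphate structure remains, dilute further, because a spike cannot correct overlap.

6. Add 0.1 mg/L fluoride at equal dilution, keeping the total below about 0.4 mg/L. Using integrated absorbances, calculate c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample).

7. Multiply by the dilution factor and extract volume in liters, and divide by sample mass in kilograms, to obtain the content S. Cross-check an identical extract by fluoride electrode, which should agree if the extracted fluorine is fluoride.

With ceiling L and remaining-ration content B on the same moisture basis, and B < L < S, the largest supplement mass fraction is (L − B)/(S − B).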